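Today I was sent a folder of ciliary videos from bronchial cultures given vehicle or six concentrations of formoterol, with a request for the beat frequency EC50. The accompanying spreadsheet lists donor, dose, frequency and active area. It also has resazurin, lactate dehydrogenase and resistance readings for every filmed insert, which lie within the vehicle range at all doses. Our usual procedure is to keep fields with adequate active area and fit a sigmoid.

Is the area check enough for this set? It becomes unreliable when a dose series reaches concentrations that kill the epithelium. Area and frequency come from the same pixel fluctuations, so largely dead cultures can give plausible values for both and distort the curve.

Here, though, metabolism, enzyme release and barrier function all match vehicle, including at the highest dose, and they were measured on the inserts that were filmed. These cultures are alive by three measures that owe nothing to the camera. I have no destroyed inserts to remove and no reason to request more assays.

I'll follow our normal procedure. I'll keep fields whose active area is above the noise floor, confirm that they show beating, and average them within each insert. Then I'll express frequency relative to each donor's vehicle, fit it against log concentration while accounting for donor, and report the EC50 with its confidence interval, provided the doses define the curve. One sentence in the report will note that no tested concentration was cytotoxic.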